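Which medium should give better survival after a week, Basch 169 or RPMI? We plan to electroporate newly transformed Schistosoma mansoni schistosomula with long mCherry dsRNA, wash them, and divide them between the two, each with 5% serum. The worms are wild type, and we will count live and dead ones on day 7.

Best answer: Ending exposure straight after a pulse can sacrifice whatever would have entered later. In these larvae, soaking can exceed 75% knockdown, probably through ingestion, while pulsing and washing gives 0–15% in the gut and about 50% in the tegument. Findings vary among labs, so check that when you come to silence a gene.

For it to mislead you, however, your answer must depend on knockdown. Wild-type worms have no mCherry to silence, and both groups get identical handling, so reduced uptake can't decide the comparison.

Keep your wash and go ahead. Expect Basch to win clearly, since most worms can die within a week in RPMI.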